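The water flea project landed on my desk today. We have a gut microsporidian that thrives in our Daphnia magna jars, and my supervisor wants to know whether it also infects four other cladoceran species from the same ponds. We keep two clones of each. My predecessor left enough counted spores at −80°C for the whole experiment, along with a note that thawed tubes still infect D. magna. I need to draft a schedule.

What would an uninfected jar mean if I used those tubes? The species might be resistant, or the spores might have weakened just enough to fail in a difficult host. D. magna cannot distinguish these possibilities, because an easy host may succumb to a weakened inoculum anyway. The warning comes from scant evidence in nematodes, and I do not know that it carries over, but my conclusions will depend on the zeros.

So the calendar has to revolve around harvest days. I will have juveniles of every clone waiting, purify spores from the live jars, count them, and expose everything that same day. All clones get matching standard and higher doses, with D. magna and unexposed jars alongside. I will aim for three rounds, each with its own harvest, scoring at this parasite's usual time and rechecking negatives later.

If a poorly susceptible clone turns up, I can test one preparation on it before and after storage at identical doses to learn whether freezing is acceptable here. Meanwhile, only fresh exposures can support "no infection detected".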